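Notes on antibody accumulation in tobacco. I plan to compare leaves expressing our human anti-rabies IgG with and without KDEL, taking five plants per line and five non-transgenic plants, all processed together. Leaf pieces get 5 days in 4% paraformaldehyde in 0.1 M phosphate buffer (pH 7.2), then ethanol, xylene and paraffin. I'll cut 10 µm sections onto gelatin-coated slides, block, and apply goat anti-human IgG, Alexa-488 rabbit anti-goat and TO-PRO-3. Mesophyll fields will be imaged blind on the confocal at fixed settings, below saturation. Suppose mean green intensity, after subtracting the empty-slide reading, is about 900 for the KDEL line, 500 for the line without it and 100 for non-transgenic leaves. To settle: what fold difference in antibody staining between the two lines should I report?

Following the antibody from the cell, the KDEL form should stay mostly in the endoplasmic reticulum, while much of the other goes to the apoplast. Secreted IgG could escape from cut edges before it is fixed, inflating the difference. However, IgG diffuses slowly through walls, so substantial loss from interior mesophyll is unlikely, and crosslinked protein should largely survive ethanol and xylene. Sample away from the edges.

Five days of fixation will also mask some epitopes, perhaps unequally between compartments. Both lines carry essentially the same protein, and a polyclonal reagent recognises many sites, so this is unlikely to create the whole difference. It does limit how exactly staining tracks antibody mass.

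At the detector, some green light comes from leaf autofluorescence and nonspecific binding, which the empty slide cannot capture. Your non-transgenic leaves measure this at 100, a fifth of the weaker signal, so it needs subtracting from both lines.

Report about twofold higher antibody-specific staining with KDEL: (900 − 100)/(500 − 100) = 2.0, rather than the uncorrected 1.8. Describe it as staining in fixed mesophyll, and use an ELISA on extracts if you also want a fold difference in total accumulation.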